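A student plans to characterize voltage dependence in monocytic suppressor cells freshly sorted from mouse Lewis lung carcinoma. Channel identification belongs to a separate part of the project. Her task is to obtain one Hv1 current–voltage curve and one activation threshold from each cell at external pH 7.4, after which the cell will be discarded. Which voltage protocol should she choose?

An ordinary family of voltage steps is the right choice. Difficulty with these cells arises when identity must be shown by tail reversal, because their currents, often below 100 pA, appear too small for that measurement. They may also cope poorly with long steps repeated over an extended experiment. The student needs only one family per cell, however, and monocytic cells withstand a family of two-second steps to +100 mV. Her measurements come from the outward current during each pulse and require no tails.

The procedure is conventional.

1. Prepare sodium- and potassium-free solutions containing 75 mM NMDG and 180 mM buffer. Use MES at pH 6.2 in the pipette and HEPES at pH 7.4 in the bath.
2. Establish the whole-cell configuration, allow the pipette solution to equilibrate with the cell, and note the capacitance.
3. Hold at −60 mV and apply two-second steps in 10 mV increments up to +100 mV. Leave enough time between pulses for the current to return to baseline.
4. Measure the mean current over a short window at the end of each pulse.
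5. Estimate linear leak from the steps between −60 and −30 mV, where the channels are closed, and subtract it at all voltages.
6. Plot corrected current against voltage. Divide by capacitance if cells of different sizes will be compared.
7. Take as threshold the first voltage at which a time-dependent outward current rises clearly above the noise, using one criterion for all cells. A value around −15 mV is typical.

Steps serve this purpose well because Hv1 opens slowly. Each pulse allows the same activation time at a fixed voltage, whereas a ramp changes time and voltage together. She should therefore record one step family from each cell and take both results from it.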